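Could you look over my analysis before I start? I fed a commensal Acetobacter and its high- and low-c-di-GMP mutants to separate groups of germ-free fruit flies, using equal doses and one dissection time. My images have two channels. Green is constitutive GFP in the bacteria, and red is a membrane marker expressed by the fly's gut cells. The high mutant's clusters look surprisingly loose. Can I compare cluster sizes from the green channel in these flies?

Yes, use the flies you have. Two-color experiments need extra care when the bacteria make one color in response to c-di-GMP, since that reporter may disturb clustering most in the strain expressing it most. Your red comes from the fly, and your bacteria carry the plain label that would serve as the reference anyway. Segment green consistently, include guts without clusters in the counts, and compare area and compactness with each fly as a replicate. If the looseness holds across flies, report it as that mutant's phenotype.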